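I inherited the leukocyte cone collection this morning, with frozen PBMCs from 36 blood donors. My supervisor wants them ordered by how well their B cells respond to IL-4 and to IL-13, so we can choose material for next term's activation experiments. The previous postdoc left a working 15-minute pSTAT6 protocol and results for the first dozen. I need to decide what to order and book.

I should build the ranking on next-day CD23 induction and run pSTAT6 only as a companion. Simply finishing the old spreadsheet could flatter donors rich in IL-13Rα1-LOR1a. That clipped receptor gets STAT6 phosphorylated but works against the normal chain further downstream, so better phospho-staining would not help me.

I'll need negative selection kits, a viability dye, and CD19 and CD23 antibodies. Every donor gets three wells: medium, IL-4 and IL-13, with cytokines starting at 20 ng/mL. I'll book the cytometer for 24 hours later. My number is the percentage of live B cells bearing CD23 in each cytokine well minus that in the medium well. I can't substitute staining on thaw day, since that CD23 is erratic and soon fades.

IL-4 especially needs a dose and timing pilot. It has a second receptor that skips IL-13Rα1, so its two readouts may agree better. Even for IL-13 the donor evidence is slight, so I'll graph them together and rethaw both ends of the ranking. I won't present this as predicting IgE secretion or allergy.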